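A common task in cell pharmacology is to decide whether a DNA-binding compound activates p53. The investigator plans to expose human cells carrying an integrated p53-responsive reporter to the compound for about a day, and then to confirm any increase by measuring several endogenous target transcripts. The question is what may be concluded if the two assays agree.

Both signals arise from transcription at p53-responsive promoters, whatever sets that transcription going. Nucleosome-destabilizing intercalators, including aclarubicin, doxorubicin and CBL0137, activate the reporter in cells without functional p53. CBL0137 also induces endogenous targets largely without it, as might be expected if nucleosome loss directly releases paused polymerase. Agreement between the assays therefore cannot establish dependence, even when p53 protein accumulates.

Because findings vary among laboratories, dependence should be tested in the system at hand. Treat matched wild-type and p53-deficient cells for 24 hours with vehicle, closely spaced doses of the compound, and etoposide, which should raise the readouts only in wild-type cells. Measure the reporter and transcripts in both populations. Give absolute increases alongside fold induction, since knockout can lower the reporter's baseline several hundredfold.

A response that remains clearly above vehicle and background in deficient cells is reported as having a p53-independent component. Call the compound's effect p53-dependent for those readouts whose response is abolished by removing p53.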